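An agent tested only against its absence is credited with everything that follows from its being there, including effects unrelated to its supposed activity.

Inserting a duplicate set of antibiotic genes into Streptomyces, for instance, can raise production, apparently through copy number. But deleting the original set and keeping only the inserted one can give the same gain, possibly because the new location suits expression.

Similarly, a prime editor directed to write a stop signal into a gene lowers the amount of its protein. Some loss can occur even with an enzyme that nicks the site but cannot write, by an unknown mechanism. A control that is never sent to the gene therefore makes editing look too efficient.

In each case, the informative control keeps the placement and drops the feature under test.

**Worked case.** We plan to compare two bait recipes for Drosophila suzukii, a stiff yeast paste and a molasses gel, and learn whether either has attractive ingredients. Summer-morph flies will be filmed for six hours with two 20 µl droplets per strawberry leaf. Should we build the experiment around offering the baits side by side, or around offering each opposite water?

The second design compares an occupied site with one that will soon be empty, so it merges the effect of occupancy with that of content. A lasting droplet is like the enzyme sitting on the gene, and its ingredients are like the edit. Flies visit and remain at plain agar far more than at water, sometimes rivalling their response to bait. Both recipes could thus beat water without containing anything attractive.

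Offering the baits side by side is better, but it only ranks them. To test their ingredients, also pair each directly with 20 µl of plain agar, and pair agar with water to measure what placement alone achieves. Start with 1–2% agar, checking that it holds its shape for six hours. Randomise leaflets and supply drinking water separately. Unlike a fixed background, the response to agar may shrink when food is nearby, as it does in winter morphs, so it cannot be subtracted across arenas. Estimate each bait-to-agar ratio and its confidence interval from that pairing alone.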